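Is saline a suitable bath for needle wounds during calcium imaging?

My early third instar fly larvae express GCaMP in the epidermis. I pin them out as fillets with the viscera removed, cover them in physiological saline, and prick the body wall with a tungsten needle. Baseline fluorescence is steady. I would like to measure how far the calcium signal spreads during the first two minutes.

Best answer: Yes, stay with saline. The bath becomes a concern when you puncture a whole larva that must recover, because body pressure can push gut and fat body out into aqueous liquid. Mineral oil is used for that job. Your fillets are already open and their viscera are gone, so there is no pressure to release and nothing to expel. Record a baseline, prick at a consistent site and depth, and measure the spread of ΔF/F over time. Keep the bath's calcium concentration constant, and image unpricked fillets as controls.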